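Flat, vacuolated cells appear when rat fat stromal cells receive the factor Sox10. They look nothing like branched, myelin-forming oligodendrocytes, yet display that lineage's marker, O4. Scoring by O4 alone counts these incomplete conversions as successes.

Proteins can be misfiled too. Comparing two histone marks usually distinguishes promoter binders from enhancer binders, but silenced promoter regions have little of either, and some of their occupants get called enhancer proteins. Both shortcuts meet a population that they were never designed to exclude.

**Worked case**

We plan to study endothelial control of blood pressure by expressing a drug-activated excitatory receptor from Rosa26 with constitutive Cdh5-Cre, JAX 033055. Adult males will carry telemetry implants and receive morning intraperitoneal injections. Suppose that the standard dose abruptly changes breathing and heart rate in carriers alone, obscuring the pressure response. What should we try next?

Before adjusting the dose, notice that a single identifier decides which cells respond. As with O4 and the histone rule, unintended members would be treated as the real thing. Here, they could be neurons controlling cardiorespiratory reflexes, whose effects would be called vascular even at a gentler dose.

This driver recombines in nearly all nodose and dorsal root sensory neurons, probably reflecting a brief embryonic period of promoter activity. Sympathetic stellate neurons are spared, so examine each ganglion separately, staining for receptor and NeuN in several untreated adults. Then repeat the injections using the same allele with Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons. Confirm that its nodose neurons are also negative, and that endothelium expresses the receptor in both crosses.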